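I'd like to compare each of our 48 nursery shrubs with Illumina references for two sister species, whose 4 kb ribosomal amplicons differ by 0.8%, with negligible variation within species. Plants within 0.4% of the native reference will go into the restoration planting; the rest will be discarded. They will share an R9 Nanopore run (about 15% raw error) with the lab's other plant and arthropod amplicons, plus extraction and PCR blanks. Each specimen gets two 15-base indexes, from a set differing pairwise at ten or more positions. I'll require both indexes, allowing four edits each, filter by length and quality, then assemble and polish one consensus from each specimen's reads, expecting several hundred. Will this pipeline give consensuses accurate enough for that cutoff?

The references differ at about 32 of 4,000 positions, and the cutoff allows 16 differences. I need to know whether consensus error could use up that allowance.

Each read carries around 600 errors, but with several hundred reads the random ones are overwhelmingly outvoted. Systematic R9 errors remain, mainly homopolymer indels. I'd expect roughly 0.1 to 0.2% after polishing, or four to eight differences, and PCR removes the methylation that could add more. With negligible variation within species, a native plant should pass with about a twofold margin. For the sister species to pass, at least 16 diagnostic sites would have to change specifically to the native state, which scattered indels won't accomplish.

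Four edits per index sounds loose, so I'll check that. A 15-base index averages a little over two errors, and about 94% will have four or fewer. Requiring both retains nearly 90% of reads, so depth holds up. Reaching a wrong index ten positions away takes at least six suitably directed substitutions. Yet the matcher counts insertions and deletions too, while the set only guarantees positional differences. Does that spacing really keep other specimens out? Two tags could be far closer after a shift of a base or two, and wherever indexes are reused across pairs, the second one offers less protection than it seems to. Any intruders would go straight into assembly.

I can see that route to failure, but I couldn't predict its severity from these numbers. There is experimental evidence that a four-edit tolerance on such tags can mix samples and make consensuses about tenfold worse, near 2% error on average, even with hundreds of reads. Support for that is slim and pipelines may differ. With only a twofold margin, though, and rejected plants being discarded, I can't accept the risk.

I'd demultiplex at two edits per index and sequence until each shrub has around 100 reads or more. I'd also rebuild a few well-covered specimens at four edits and compare both versions with the Illumina references, which would cheaply show how much the tolerance matters in this pool. The planting decisions would rest on the two-edit consensuses.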